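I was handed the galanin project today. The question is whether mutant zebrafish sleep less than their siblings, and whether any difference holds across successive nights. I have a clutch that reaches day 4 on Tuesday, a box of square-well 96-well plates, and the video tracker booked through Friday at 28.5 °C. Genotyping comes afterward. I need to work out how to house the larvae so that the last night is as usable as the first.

Most people would start with open wells and a daily squirt of water, and that was my instinct too, since fish need oxygen. But only the water evaporates. My larvae would sit in increasingly salty medium, then get a sudden dilution and a disturbance every morning.

Optical qPCR film avoids this, and larvae from day 4 to day 7 apparently do fine beneath it. They reportedly stay active longer, too. I shouldn't oversell that, because the improvement is unmeasured and the salt explanation hasn't been tested.

On Tuesday evening I'll fill the wells to about the top, roughly 650 µL, blot the rims, and smooth the film across, securing it around each well. Some will catch air, which can spoil tracking, so I'll plate extra animals and strike those wells from the analysis. I'll tune the thresholds on the covered plate against both daytime and nighttime video.

Then I won't touch it until Friday, when I'll examine the larvae and remove any further bubbled or leaking wells from the data. Before comparing genotypes, I want to see that the controls' daytime peaks held up to the end.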